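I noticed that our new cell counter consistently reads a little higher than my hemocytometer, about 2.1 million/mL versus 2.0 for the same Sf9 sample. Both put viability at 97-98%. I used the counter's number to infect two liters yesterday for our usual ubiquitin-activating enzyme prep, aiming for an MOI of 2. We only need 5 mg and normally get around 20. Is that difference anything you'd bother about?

No, I wouldn't bother about it. A 5% difference is within normal hemocytometer error, since counting 200 cells carries about 7% sampling uncertainty. Even if your manual count is exactly right, you infected at an MOI of 2.1 instead of 2, and your virus titer is far less certain than that.

With healthy cells and a usual yield four times what you need, just harvest at the normal time. Keep using the counter so your numbers stay comparable between preps.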